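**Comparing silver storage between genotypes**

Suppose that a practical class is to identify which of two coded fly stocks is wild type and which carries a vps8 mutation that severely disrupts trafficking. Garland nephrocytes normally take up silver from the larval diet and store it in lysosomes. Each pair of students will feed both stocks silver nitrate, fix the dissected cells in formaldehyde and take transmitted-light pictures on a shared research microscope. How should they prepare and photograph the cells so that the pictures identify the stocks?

The specimens should receive a timed dose of ultraviolet light before their pictures are taken. Students may instinctively keep a silver preparation away from UV, or simply photograph what they see. In these fixed larval cells, however, the stored material can have no more than a yellowish tint. Ten seconds of illumination leaves normal cells with distinct brown granules, whereas vps8 cells given the same treatment contain hardly any. The light seems to cause a lasting colour change, although this is less secure than the final appearance, and the amount of contrast gained is unsettled.

**Rearing and fixation.** Prepare minimal medium from 20 g yeast in 35 ml of 1.5% agar, with AgNO3 at 0.005%, and a control batch lacking silver. Grow both stocks on each medium from the egg. When third-instar larvae begin wandering, remove their garland nephrocytes in PBS and fix these in 4% formaldehyde in PBS at room temperature for 30 minutes.

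**Calibration.** The instructor takes spare normal cells from each diet and records them unexposed, then after cumulative exposures of 10 and 20 seconds. Brown granules can be attributed to silver only when none develop in cells from the silver-free diet.

**Illumination.** Search and focus in brightfield so that no specimen collects extra UV. Select the DAPI filter set (Zeiss 49) and open the shutter of the 100 W mercury lamp (HBO 100) for 10 seconds. Every pair must use the same optics and timing on every specimen, controls included. Apparently empty cells get the full dose too, since skipping them would confound genotype with treatment.

**Photography.** Return to brightfield and lock the camera settings. Collect several focal planes with a 40x/0.75 objective and combine them into a focus stack.

Students should not convert shades of brown into amounts of silver. They should identify the stock with almost no granules after equal illumination as the mutant.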